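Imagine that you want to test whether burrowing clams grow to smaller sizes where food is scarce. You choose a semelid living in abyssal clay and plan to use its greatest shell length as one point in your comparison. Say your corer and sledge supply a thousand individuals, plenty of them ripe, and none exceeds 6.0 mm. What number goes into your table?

You will be tempted to enter six millimetres as full-grown size. But a thousand animals cannot tell you about any that your equipment consistently leaves behind, and a clam that can breed may still be growing.

Among thyasirids in soft trench sediment, cores and sledges can take small shells by the hundred and miss larger ones with a different shape. Whether those burrow deeper or are just scarce or clumped is unresolved. Your semelid may have no larger form, so treat this as a risk worth a cheap check.

Ask for existing samples from trawls that bit deep and came up heavy with sediment. The case for their superiority is slender, so compare the biggest shells from each gear yourself. Look among related species too, and try larval shell characters or DNA on bigger candidates.

If those prove to be your clam, raise the figure. If many specimens from such hauls at several sites also stop at six, accept it. With no such hauls, book no extra ship time. Enter 6.0 mm as the largest examined, name the gear and sieved depth, and mark full-grown size as unconfirmed.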